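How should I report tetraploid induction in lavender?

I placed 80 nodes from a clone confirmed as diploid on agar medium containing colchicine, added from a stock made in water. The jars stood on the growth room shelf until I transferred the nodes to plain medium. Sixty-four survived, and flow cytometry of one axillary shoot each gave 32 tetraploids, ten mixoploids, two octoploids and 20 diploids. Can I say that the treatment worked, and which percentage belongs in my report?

Yes, you can say that it worked, and the ordinary calculation is appropriate.

Attribution gets difficult when nodes are shaken in liquid with an organic solvent and only a few percent come out tetraploid. That handling can sometimes produce polyploids by itself, so such a yield has to be compared with the ploidy of a matched solvent-only group. Your nodes sat still on agar and your colchicine was dissolved in water, so they never met those conditions. Half your survivors are also tetraploid, far more than occasional spontaneous doubling would explain.

Go ahead as follows.

1. Lead with tetraploids per starting explant, which is 32/80, or 40%. This includes losses, so it tells a reader how much material to prepare. The 95% Wilson confidence interval is roughly 30% to 51%.
2. Add tetraploids per survivor, which is 32/64, or 50%, with an interval of roughly 38% to 62%. State that you sampled one shoot per node, so readers know that no explant was counted twice.
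3. List the other classes separately. Among survivors, about 16% were mixoploid, 3% octoploid and 31% diploid. Adding mixoploids to the tetraploid total would overstate the number of usable plants.
4. Give mortality as 16/80, or 20%. Describe these as losses during the procedure, since explants can also die from cutting and transfer.
5. Record the concentration, exposure time, medium and diploid status of the stock, and say that the percentages are observed yields from a single treatment. One concentration shows that the recipe is useful, though finding the best dose would take several.

You could write, "Colchicine treatment on solid medium yielded 32 tetraploids from 80 explants (40%; 50% of survivors)." Then propagate those plants, and recheck their ploidy after further growth to confirm that they are stable before you breed from them.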